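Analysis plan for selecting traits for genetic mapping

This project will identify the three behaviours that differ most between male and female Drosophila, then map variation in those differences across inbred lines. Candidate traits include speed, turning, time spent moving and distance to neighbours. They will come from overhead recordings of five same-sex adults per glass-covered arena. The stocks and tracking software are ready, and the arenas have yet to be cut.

All arenas will have 3 mm between floor and lid. Reducing this to 2 mm shifts locomotion roughly 40% more in females, so we could end up mapping sensitivity to confinement. Intermediate gaps are untested and will not be used to simplify tracking.

Traits will be ranked using one average per video, with edge and centre kept apart so that local effects remain visible. Such averages generally withstand identity swaps, as we will check by correcting several videos. Because support for this height comes from one strain, unusually large lines will also be piloted in taller arenas.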